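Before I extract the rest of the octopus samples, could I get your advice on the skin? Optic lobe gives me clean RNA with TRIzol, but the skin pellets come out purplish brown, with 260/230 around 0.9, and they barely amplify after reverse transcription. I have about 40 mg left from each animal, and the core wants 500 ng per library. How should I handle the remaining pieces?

That's probably ommochrome pigment carrying over and inhibiting your enzymes, so replace precipitation with a column. Homogenize 20 mg in 1 mL TRIzol, keeping the rest frozen, and spin out debris at 12,000 g for 10 minutes before adding chloroform. Mix the aqueous phase with an equal volume of 70% ethanol, load onto an RNeasy column, add an extra RPE wash and elute in 30 µL. If color remains, use a Zymo OneStep PCR Inhibitor Removal column. You'll likely exceed 500 ng, but measure by Qubit, since pigment distorts absorbance.

Try the cleanup on an existing extract first, reverse transcribing it neat and diluted tenfold. A gap near 3.3 qPCR cycles means inhibition is gone. If both still amplify poorly, check for degradation on a TapeStation before using more tissue.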